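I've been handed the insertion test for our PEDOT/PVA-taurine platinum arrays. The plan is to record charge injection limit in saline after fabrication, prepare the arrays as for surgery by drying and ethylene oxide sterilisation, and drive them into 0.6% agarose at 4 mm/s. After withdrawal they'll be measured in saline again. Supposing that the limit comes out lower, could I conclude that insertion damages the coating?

Let me list what lies between the two readings. There are three treatments, and I'm proposing to credit the whole difference to the last. A before-and-after comparison collects every change in the interval, including any caused by steps that we think of as mere preparation.

Our preparation isn't neutral. The little evidence available says that this coating loses injection limit through drying and ethylene oxide, for reasons still unsettled, whereas agarose insertion adds little further change. I should therefore expect a fall even if insertion is harmless. We could end up redesigning the inserter to cure a loss that occurred before the pouch was opened. Nor could I clear the steriliser by showing that charge storage capacity had survived, because it may initially do so while pulse performance declines.

As written, then, the test wouldn't support that conclusion. I need a direct measurement of the limit after sterilisation, aeration and full rehydration, and that will be the baseline. I'll keep to 100-microsecond phases throughout, with an endpoint of −0.6 V against Ag/AgCl once access voltage is subtracted, and average the sites within each array. The ratio of sterilised to fresh values will give the processing loss. Readings in the agarose and after withdrawal will be compared with the sterilised values, and only a further drop will count against insertion.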